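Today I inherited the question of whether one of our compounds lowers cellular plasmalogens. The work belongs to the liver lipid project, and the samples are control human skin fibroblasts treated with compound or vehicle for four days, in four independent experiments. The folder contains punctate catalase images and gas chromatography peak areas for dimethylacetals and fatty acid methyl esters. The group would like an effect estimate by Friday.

My first concern is whether the untreated cells make plasmalogens normally. That would be doubtful in the SV40 large T-immortalized IHH hepatocyte line, which lacks PEX7. Its PTS2-targeted enzymes remain in the cytosol, so plasmalogens and phytanic acid α-oxidation are deficient even with normal catalase import and β-oxidation. With HepG2, I would first measure the stock against fibroblasts, because its plasmalogens can be very low.

These samples are control skin fibroblasts, which are already the appropriate normal reference. I can use the vehicle cultures as my baseline and do the ordinary analysis.

For each sample, I will divide C16:0 dimethylacetal by C16:0 methyl ester, then do the same for C18:0. I will average technical replicates and calculate treated over vehicle within each experiment. From the logarithms of those four ratios, I will calculate a mean and 95% confidence interval and convert them back to fold changes. After the usual look at peak integration and the stability of the methyl esters, that is the estimate I will bring on Friday.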